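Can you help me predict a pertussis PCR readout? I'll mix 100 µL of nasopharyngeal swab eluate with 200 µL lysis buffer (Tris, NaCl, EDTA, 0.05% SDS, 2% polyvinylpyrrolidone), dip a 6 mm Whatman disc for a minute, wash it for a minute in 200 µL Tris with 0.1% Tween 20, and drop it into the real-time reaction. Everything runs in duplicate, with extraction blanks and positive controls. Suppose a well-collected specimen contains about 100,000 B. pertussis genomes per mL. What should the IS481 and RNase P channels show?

Your 100 µL contains about 10,000 genomes, or roughly 33 per µL after dilution. A 6 mm disc takes up around 5–10 µL, so after washing it should deliver tens to a few hundred genomes. Each carries roughly 50–250 copies of IS481, giving thousands to tens of thousands of targets.

Could the wash strip too much DNA? It does leach from cellulose during prolonged soaking, but release is slow compared with the escape of SDS, EDTA and salts. Your wash lasts one minute, and even a tenfold loss would cost only about 3.3 cycles, leaving this specimen comfortably detectable. A well-collected swab also supplies ample human DNA.

Both channels should therefore show clear sigmoidal amplification in both duplicates, with flat extraction blanks and positive controls in range. As rough estimates, expect IS481 at a Ct in the mid to high 20s and RNase P in the high 20s to low 30s, which is a valid positive result.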